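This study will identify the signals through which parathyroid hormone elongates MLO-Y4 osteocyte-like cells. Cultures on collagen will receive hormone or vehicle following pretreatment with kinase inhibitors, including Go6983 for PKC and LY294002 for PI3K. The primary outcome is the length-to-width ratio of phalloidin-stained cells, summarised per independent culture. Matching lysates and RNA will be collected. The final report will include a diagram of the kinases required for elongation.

No target will be assigned from one compound. Go6983 and LY294002 both reportedly affect L-type calcium channels, and replication, viability and substrate phosphorylation cannot distinguish this shared action from two kinase requirements.

The first experiment will therefore include an unrelated PKC inhibitor, replenished wortmannin (up to 1 µM), nifedipine and diltiazem, each titrated with and without hormone. PMA and forskolin will each be given alone to assess sufficiency, recognising that PMA does not activate atypical PKCs.

The following rules will govern interpretation.

1. A kinase will be classed as required when independent perturbations both prevent elongation.
2. A hit will be classed as probably off-target when a second inhibitor suppresses the kinase throughout but spares elongation.
3. Without verified suppression, a negative result will be inconclusive, and the original hit will be reported as drug sensitivity.
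4. Inhibition by both channel blockers will be provisional evidence, particularly at high doses, pending channel knockdown and measurement of calcium entry under each kinase inhibitor.

Gene responses will be analysed separately, since their preservation would suggest intact receptor signalling and a distinct branch controlling shape.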